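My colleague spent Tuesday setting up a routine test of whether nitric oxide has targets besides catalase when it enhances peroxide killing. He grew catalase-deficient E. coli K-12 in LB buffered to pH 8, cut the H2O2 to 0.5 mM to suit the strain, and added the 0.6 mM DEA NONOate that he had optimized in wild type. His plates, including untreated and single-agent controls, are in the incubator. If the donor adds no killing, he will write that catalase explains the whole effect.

That conclusion would probably be a false negative, because he should have lowered the donor too. Nitric oxide also sensitizes by blocking respiration, an effect that saturates at low doses. With catalase gone, the excess mainly protects against peroxide and can conceal this second pathway. He should repeat the test with about 0.06 mM donor and 0.5 mM H2O2, keeping his controls. Combined survival below the product of the two single-agent surviving fractions shows sensitization. Before claiming that none remains, he must vary both doses and find it absent throughout.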